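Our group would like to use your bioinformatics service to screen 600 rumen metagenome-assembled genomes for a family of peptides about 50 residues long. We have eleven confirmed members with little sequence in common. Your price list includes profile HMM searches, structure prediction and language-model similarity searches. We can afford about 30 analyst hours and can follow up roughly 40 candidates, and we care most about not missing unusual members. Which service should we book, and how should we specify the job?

Book the language-model similarity search as the main screen, with a small profile HMM search alongside. Eleven dissimilar peptides may align too poorly for a sensitive HMM, while embeddings can find relatives with little sequence identity, though with more false positives.

I would specify the job like this:

1. Allow 6 hours to call ORFs of about 25 to 100 codons, including alternative starts, and remove duplicates. Standard annotations miss many small genes.

2. Spend 6 hours testing both methods by hiding each known member among at least a whole genome's ORFs and searching with the other ten. Compare Manhattan or Euclidean distance on unnormalised embeddings with cosine on centred ones. With mean-pooled ESM-1b, plain cosine can miss short relatives with every query, though this may not hold for your family or for ESM-2. Ask for ranks before committing to the full run.

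3. Use 10 hours for the screen, with mean-pooled ESM-2 or ESM-1b embeddings, the metric that wins the pilot for that model, each member as a separate query, and HMMs for any alignable subgroups.

4. Reserve 8 hours for reviewing gene neighbourhoods, conservation across genomes and predicted structures of the shortlist. Secretion signals should inform ranking without excluding anything.

For follow-up, take roughly 20 strong embedding hits, 10 HMM hits and 10 unusual candidates with supporting gene context, each from a different sequence cluster.

Favour HMMs if they win the pilot. Structure searching deserves more time only if your known members give a confident shared fold. Send us the eleven sequences, any precursors and their flanking genes, and request the full ranked list for a second round.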